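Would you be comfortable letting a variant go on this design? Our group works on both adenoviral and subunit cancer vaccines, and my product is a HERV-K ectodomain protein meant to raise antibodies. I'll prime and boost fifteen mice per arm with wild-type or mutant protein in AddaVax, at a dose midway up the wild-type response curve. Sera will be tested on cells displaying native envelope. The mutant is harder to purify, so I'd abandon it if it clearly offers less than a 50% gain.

Yes, I would. The result to distrust is a tie between adenoviral vectors in mice, because a HERV-K envelope mutant that shows no edge there can still elicit stronger responses as mRNA or adjuvanted protein. Your mice are getting adjuvanted protein already, with a boost and below the response plateau. No vector is present to drive heavy expression or add its own innate stimulation, and you are testing the form you mean to develop. You can take a tie at face value.

Run the experiment as planned. Assign mice to arms at random, bleed them on the same day, and stain the envelope-expressing cells with serum at 1:50. Subtract each serum's binding to control cells, leaving one value per mouse. Then estimate the ratio of mutant to wild-type binding, with its 95% confidence interval. Your required gain corresponds to a ratio of 1.5.

If the whole interval lies below 1.5, abandon the mutant and put your purification effort into the wild-type protein.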